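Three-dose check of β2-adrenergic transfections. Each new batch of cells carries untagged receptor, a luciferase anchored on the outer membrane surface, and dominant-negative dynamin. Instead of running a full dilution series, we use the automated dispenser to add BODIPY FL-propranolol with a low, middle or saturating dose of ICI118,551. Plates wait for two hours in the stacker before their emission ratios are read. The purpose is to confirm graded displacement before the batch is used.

1. Keep plates on ice for those two hours. At room temperature, low ICI118,551 doses raise BRET, so good batches could fail.
2. Chill despite the dynamin mutant. It blocks endocytosis, but receptors can still reach the surface, a plausible though untested cause of the rise.
3. Add substrate and read each plate promptly, unwashed, to limit warming.
4. Subtract the tracer-free ratio and divide by the corrected tracer-only signal. Investigate reproducible values above 100%, because displacement cannot explain them.
5. Compare both temperatures for other receptor and competitor pairs, since the evidence covers only this one.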